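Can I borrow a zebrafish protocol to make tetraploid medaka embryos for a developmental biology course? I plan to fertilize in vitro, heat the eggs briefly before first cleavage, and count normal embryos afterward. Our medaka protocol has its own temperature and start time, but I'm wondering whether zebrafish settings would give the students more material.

Borrow the idea of testing closely spaced times. In zebrafish at 28 °C, selected embryos develop normally more often when two minutes at 42 °C begins 18 minutes after fertilization, near the end of pronuclear fusion, than slightly before or after. That hasn't been shown to carry over to medaka, or to raise output per egg even in zebrafish.

Stain unheated medaka eggs to locate the end of fusion. Using your own heat dose, split several clutches among times around that stage and your current time. Change only if you get more normal, spread-confirmed tetraploids per egg treated.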